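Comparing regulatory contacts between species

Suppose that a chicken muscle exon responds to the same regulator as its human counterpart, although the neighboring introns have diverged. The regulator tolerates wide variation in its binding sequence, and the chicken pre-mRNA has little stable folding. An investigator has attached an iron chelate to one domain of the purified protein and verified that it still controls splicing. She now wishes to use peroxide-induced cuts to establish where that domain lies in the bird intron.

Purity can be a disadvantage in this experiment. Omitting extract avoids radical scavengers, yet leaves numerous marginal sites open to binding and cleavage. Dilute nuclear extract can improve contrast, probably because its proteins fill those sites. A reasonable starting mixture contains 9% splicing-competent extract, 1 mM ATP, 20 mM creatine phosphate, 0.1 µM RNA and about tenfold more conjugate than RNA. The advantage is unquantified and may not generalize. One therefore titrates conjugate with and without extract, selecting the greatest reproducible enhancement over a mock-conjugated cysteine-free control in the same mixture.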